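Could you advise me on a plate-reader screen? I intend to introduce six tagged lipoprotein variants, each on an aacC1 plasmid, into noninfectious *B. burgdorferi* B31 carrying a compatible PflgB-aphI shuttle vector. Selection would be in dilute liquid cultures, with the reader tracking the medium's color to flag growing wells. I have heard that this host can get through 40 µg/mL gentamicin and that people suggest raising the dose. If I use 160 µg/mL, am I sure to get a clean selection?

No, although a higher dose is the best first move and 160 is a sensible candidate. What you heard is correct. This type of host grows in dilute liquid culture at 40 µg/mL and is stopped at about 80, roughly four times the dose needed for strains with unrelated markers. In all likelihood the kanamycin cassette is behind that. Your reader will register the same color change for untransformed host as for a true clone, so establish the dose before using your six DNA preparations.

First, lay out duplicate wells for your host, its unmarked ancestor and a known aacC1 strain across a twofold gentamicin series from 10 to 320 µg/mL. Each well gets 100 µL of drug at twice its final concentration and 100 µL of culture. A starting culture of 20,000 cells/mL is a basic choice, but copying the screen's actual density, medium and duration matters most.

Second, hold the plate at 34°C in 5% CO2 for four days or longer. Inspect at least five dark-field views from each well, treating any swimming spirochete as growth. Several days afterward, use the reader to check for the shift from red toward yellow.

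Third, find the lowest concentration that stops the host. If 40 does, you can stay there. Otherwise choose at least 80, and no less than that inhibitory concentration. If it comes out at 80, your proposed 160 could provide a helpful cushion. It will leave room for B31 with aacC1, which grows in liquid at 640. Maintain kanamycin at 200 µg/mL.

Finally, give a no-DNA electroporation its own wells for the whole run, and test flagged candidates by PCR. Proceed with 160 if it stops the host and spares the aacC1 strain. Should background persist, try a streptomycin marker at 100 µg/mL instead.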